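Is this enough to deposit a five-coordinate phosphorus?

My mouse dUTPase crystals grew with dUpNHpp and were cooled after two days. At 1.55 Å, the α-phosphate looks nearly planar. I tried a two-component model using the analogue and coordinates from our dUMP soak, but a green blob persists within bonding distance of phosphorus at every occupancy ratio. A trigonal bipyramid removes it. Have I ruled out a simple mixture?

Not yet, because you may have tested the wrong product conformer. Soaked dUMP can settle with its phosphate shifted and turned. dUMP generated within the lattice can remain as inversion left it, with an oxygen right at your blob, even after magnesium and leaving-group density disappear. Two opposing tetrahedra also look planar when averaged.

Repeat the same co-crystallization and let the reaction finish, with no top-up of analogue. Measure the first-order hydrolysis constant k by phosphorus-31 NMR and collect several ages, extending past 3/k. You need omit maps in which the outer two phosphates have vanished and dUMP remains sharp. Build that phosphate afresh from a ligand-free start, in multiple crystals.

Overlay it and the soak on your problem structure. The precedent is a single enzyme, so check that the poses really differ. Then rerun the mixture with substrate at q and aged product at 1 − q, holding both tetrahedral and estimating q from the outer phosphates. If the blob goes, and both those phosphates and the attacking water are weak, you have no need for five-coordinate phosphorus.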